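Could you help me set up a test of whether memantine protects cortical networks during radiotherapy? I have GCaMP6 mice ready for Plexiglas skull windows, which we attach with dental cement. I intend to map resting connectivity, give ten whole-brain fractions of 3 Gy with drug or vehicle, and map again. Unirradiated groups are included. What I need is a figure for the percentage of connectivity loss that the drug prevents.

Postpone those surgeries. X-rays can degrade the cemented window, and noisier signals weaken correlations. Your denominator could then include optical loss that memantine cannot prevent, understating protection. Baselines and unirradiated mice both miss this damage.

Randomize to radiation or sham, each with drug or vehicle. Finish irradiation, implant everyone once scalp and weight allow, and image at matched ages, forgoing the initial map. Using mean Fisher-transformed correlations, calculate each loss as sham minus irradiated. Protection is 100 × (1 − drug loss/vehicle loss), provided vehicle loss is clearly positive.

The window effect remains unquantified, so track brightness and vessel sharpness throughout.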